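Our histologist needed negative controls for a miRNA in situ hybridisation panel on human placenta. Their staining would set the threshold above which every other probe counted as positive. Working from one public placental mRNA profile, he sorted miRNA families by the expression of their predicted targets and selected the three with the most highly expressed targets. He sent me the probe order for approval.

Measure the proposed controls directly, by RT-PCR or small-RNA sequencing of placenta, before letting them set a threshold. Their selection gives no assurance that they are absent. In a single profile, miRNAs with elevated targets are no scarcer, as far as can be detected, than miRNAs whose targets show no shift. Elevated sets tend towards long, GC-poor 3′UTRs, so the sorting may have selected gene characteristics. If one control is actually expressed, the threshold will be too high and real staining will be scored as negative.

The profile is useful for exclusion. Compare each family's conserved, expressed targets with all expressed predicted targets, test one-sidedly for lower expression, and avoid families that show it, because they are more likely to be abundant. Consider the rest equally eligible for measurement, remembering that an abundant miRNA sometimes leaves no signature.

I would approve probes for candidates that prove undetectable, provided close relatives that could cross-hybridise are also checked. Include a scrambled probe to assess nonspecific staining.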